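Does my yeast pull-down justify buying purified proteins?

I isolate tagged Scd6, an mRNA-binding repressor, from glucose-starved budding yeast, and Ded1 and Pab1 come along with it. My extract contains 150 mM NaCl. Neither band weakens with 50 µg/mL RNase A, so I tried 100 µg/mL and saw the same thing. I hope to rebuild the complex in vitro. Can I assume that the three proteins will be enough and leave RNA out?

Adding more RNase to the same buffer is the standard move, but it may achieve nothing if the enzyme cannot reach the RNA. At 150 mM NaCl, a densely packed particle can keep its RNA bridges through a 100 µg/mL digest. High salt seems to expose them, so digest under those conditions before you order anything.

Break the cells as usual, using 20 mM Tris pH 7.4, 150 mM NaCl, 1% Triton X-100 and protease inhibitors. Pre-clear, then set out six 900 µL portions, each destined for a final volume of 1 mL. Make two each at 150, 450 and 600 mM NaCl by adding 3, 63 or 93 µL of a 5 M stock.

At every concentration, treat one portion with 100 µg/mL RNase A and the other with buffer only. Those untreated portions are what let you distinguish RNA cleavage from salt stripping. Half an hour at 25 °C for all six is a sensible guess, but check how much RNA survives and adjust, because salt influences the nuclease as well.

Next, pull down Scd6, wash everything the same way and blot for all three proteins. Work out (Ded1/Scd6 treated) ÷ (Ded1/Scd6 untreated) at each salt level, and do likewise for Pab1. Use roughly four separate cultures.

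Concentrate on the highest level where the untreated portion still holds the partner. If the ratio is about one at 150 mM but drops there, RNA was bridging them and belongs in your reconstitution. If the untreated band vanishes too, you have learned nothing about RNA, so try something like 300 mM. If the ratio never falls, a protein-only attempt is reasonable, particularly if the other partner was released, though an unidentified protein could still be the link. Should Pab1 hang on, try RNase I, since RNase A largely spares poly(A).

This behavior rests on very little evidence, and I can't promise that starved yeast show it. Your six tubes will test that.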